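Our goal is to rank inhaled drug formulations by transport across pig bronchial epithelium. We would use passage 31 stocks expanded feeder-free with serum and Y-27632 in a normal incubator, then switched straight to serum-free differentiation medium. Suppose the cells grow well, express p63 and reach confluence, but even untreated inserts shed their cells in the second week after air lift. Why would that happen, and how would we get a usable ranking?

That pattern fits a known consequence of long expansion at ambient oxygen. Pig airway cells can lose the ability to maintain a differentiated layer while their growth and markers stay normal. The defect is acquired before they reach the insert, and differentiating them in low oxygen or with Y-27632 does not correct it. Beyond that, the reason is unknown. Poor tolerance of the change to serum-free medium is one possibility, and chance overgrowth by a poorly differentiating clone is another.

Transport across those inserts would largely measure holes, so postpone the ranking. First differentiate early and late cells from the same pig at ambient oxygen, each with and without inhibitor, and record resistance and cell loss for 21 days. If both fail, troubleshoot differentiation. If the late cells hold and make cilia and mucins, keep your expansion method.

If only the late cells fail, rank the formulations on early stocks. Should you need high passages, expand a new isolate at 2% O₂ from the outset, then differentiate it at ambient oxygen, with 10 µM Y-27632 in both stages.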